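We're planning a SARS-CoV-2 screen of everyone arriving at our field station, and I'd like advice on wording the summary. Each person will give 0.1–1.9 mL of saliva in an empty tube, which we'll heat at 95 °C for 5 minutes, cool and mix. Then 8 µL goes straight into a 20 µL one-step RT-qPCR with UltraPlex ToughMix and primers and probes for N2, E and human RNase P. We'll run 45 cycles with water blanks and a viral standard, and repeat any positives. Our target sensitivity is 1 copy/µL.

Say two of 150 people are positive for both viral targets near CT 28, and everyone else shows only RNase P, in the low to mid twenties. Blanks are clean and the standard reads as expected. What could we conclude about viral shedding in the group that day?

The natural reading is that two of the 150 people, about 1.3%, were shedding detectable viral RNA and the rest were not.

Because the saliva is unpurified, could inhibitors have hidden other positives? Substantial inhibition of PCR would also delay or eliminate RNase P in the affected wells, yet every negative amplified it in the low to mid twenties. That range could conceal a delay of a cycle or two, but a sample anywhere near CT 28 would still be obvious. Only virus already close to the detection limit might be lost, which the words "not detected" allow for.

The straightforward reading therefore holds. Once the two positives repeat, you could write: "SARS-CoV-2 RNA was detected in saliva from 2 of 150 arrivals (1.3%), with both N2 and E near CT 28. It was not detected in the other 148 on the day of sampling, using an assay with a target sensitivity of 1 copy/µL. All negative samples passed the internal control, and run controls performed as expected."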